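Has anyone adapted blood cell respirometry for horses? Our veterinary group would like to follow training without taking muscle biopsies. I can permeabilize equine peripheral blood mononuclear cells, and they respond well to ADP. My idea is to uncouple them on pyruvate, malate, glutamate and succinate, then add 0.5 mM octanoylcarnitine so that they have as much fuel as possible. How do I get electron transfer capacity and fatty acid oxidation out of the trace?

You will want two traces. In human mononuclear cells and platelets, that late dose of octanoylcarnitine can actually slow uncoupled respiration, making the supposed maximum an underestimate. Support for this is limited, and it does not seem to occur in every tissue, so horse cells need their own check.

Start by injecting it at a steady uncoupled plateau, with a matching vehicle injection to expose drift. Read flux immediately on either side, deduct the antimycin-resistant rate from both values, and work out the fraction lost as 1 − (after/before). Repeat this if you switch acylcarnitines. A fall does not mean that the horse burns fat poorly, and even a flat response cannot give you fat oxidation capacity.

Then run your samples this way:

1. Get electron transfer capacity from a chamber that never sees octanoylcarnitine. Use your four substrates with ADP, and titrate uncoupler to the peak.

2. Get fatty acid oxidation from a coupled chamber alongside it. Add ADP plus 0.1 mM malate and take a reading. Follow with octanoylcarnitine and cytochrome c, in that order, and subtract the first reading from the new one.

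3. Complete the substrates in that second chamber and uncouple it. Only accept its rate as maximal if it reaches that of the first.

4. Compare both chambers uncoupled with succinate, glycerophosphate and rotenone, retitrating after the added fuel. A gap may reflect too little uncoupler. Agreement cannot vouch for the NADH pathway, because you have just blocked it.

5. Check that uncoupled capacity is not clearly below ADP-stimulated capacity. If it is, investigate inhibition, drift and your titration.

When a blood draw stretches to just one chamber, pick your priority. Capacity should be read before any octanoylcarnitine, unless a few paired runs have shown that early addition leaves it unchanged in your horses.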